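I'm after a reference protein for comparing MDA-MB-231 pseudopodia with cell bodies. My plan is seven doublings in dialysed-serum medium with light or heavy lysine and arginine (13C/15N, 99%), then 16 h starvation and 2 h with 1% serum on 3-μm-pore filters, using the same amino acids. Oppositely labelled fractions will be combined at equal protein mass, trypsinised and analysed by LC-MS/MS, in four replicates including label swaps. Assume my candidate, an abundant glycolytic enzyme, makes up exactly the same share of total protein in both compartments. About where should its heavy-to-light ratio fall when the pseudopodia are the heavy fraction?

It should fall at about 1, or zero on a log2 scale, because mixing equal protein masses supplies equal amounts of an enzyme that makes up the same share of each fraction.

Any light protein remaining in the heavy culture would be counted as cell-body material and pull the ratio down. However, seven doublings leave at most 1/128 of the original protein, about 0.8%, and turnover reduces that further. Dialysed serum and continued labelling during starvation and migration keep new light amino acids to a minimum. Even 2% residual light protein would give 0.98/1.02, or about 0.96, which is within ordinary mixing error. Expect a ratio close to 1, with the label swaps agreeing.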